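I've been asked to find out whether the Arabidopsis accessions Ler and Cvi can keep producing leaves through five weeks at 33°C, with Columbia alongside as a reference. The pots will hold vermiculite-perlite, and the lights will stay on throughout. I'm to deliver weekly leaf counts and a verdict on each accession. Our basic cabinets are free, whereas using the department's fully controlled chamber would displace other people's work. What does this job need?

My first thought is to heat a cabinet and water well. But Columbia needs roughly 80% relative humidity or more for prolonged growth above about 32°C, at least anecdotally. Whether Ler and Cvi share that need is an open question, so I couldn't call a stall in cabinet air their heat limit.

If humidity were free, I'd just raise it. Since it costs shared space, I'll first grow a few seedlings of each accession for five weeks at 33°C in three ways: ordinary air with normal watering, ordinary air with sub-irrigation, and at least 80% humidity with normal watering. I'll log temperatures at the plants and count new leaves.

Why might ordinary air stop growth? I don't know. Perhaps leaves lose water faster than roots deliver it, or perhaps the pots just dry out. Sub-irrigation will show whether watering is enough.

If all groups grow equally, I'll use the cabinets, and if sub-irrigation rescues growth, I'll water that way. If nothing grows, I'll lower the temperature. If only humid plants grow, I'll book the controlled chamber.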